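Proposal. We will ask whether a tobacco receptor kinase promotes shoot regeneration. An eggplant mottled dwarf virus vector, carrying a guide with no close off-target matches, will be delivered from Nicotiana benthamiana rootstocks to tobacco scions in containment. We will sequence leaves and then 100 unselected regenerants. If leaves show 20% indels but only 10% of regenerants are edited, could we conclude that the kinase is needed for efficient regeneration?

Review. Off-target cutting is an unlikely explanation, given the guide's specificity.

My concern is that depletion is being attributed to a mutation which travels together with its delivery vehicle. If the vehicle handicaps cells, even harmless mutations become scarcer during regrowth.

Edited cells here will tend to be infected cells, which apparently regenerate poorly. With this vector, the edited fraction of plants is ordinarily about half the leaf frequency. The proposed result would therefore credit the kinase with a decline expected anyway.

Add a guide against a locus irrelevant to regeneration, and compare recovery from leaves with similar editing. A real requirement should produce a clearly greater deficit than that control. To obtain enough edited plants for the comparison, also invert the grafts. Tobacco rootstocks get about three times the editing of tobacco scions, probably through more extensive infection. Heal the N. benthamiana scions for seven days, inoculate them, and culture young, symptomatic rootstock leaves.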